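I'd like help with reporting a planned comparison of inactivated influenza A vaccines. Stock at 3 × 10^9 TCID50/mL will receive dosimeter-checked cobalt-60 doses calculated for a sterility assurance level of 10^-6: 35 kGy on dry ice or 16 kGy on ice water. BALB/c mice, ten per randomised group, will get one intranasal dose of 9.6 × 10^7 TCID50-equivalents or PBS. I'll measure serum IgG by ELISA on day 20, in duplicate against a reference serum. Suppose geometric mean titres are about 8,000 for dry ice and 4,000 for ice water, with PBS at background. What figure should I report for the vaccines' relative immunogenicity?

If the twofold difference proved misleading despite correct dosimetry and a well-behaved ELISA, one unseen cause could be surviving virus. Dosimeters confirm the radiation delivered, and an ELISA cannot distinguish antibody raised by vaccination from antibody raised by infection.

Each mouse receives the equivalent of about 32 µL of stock, or roughly 10^8 original infectious units. The calculated treatments aim to leave about a one-in-a-million chance of a survivor in the specified volume. For infection to move a group's geometric mean appreciably, several mice would need to receive live virus, so the calculation would have to be wrong by around five or six orders of magnitude. That is unlikely with doses calculated separately for each temperature. The higher dose on dry ice is expected, because freezing limits radical damage and protects infectivity. Routine confirmation of inactivation by passage is appropriate, but there is no particular reason here to attribute the titres to infection.

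The treatments may also damage antigen to different extents. Since both groups receive equal amounts of the same starting stock, however, that is part of the difference being measured.

The figure to report is a geometric mean titre ratio of about 2.0, dry ice relative to ice water, with a 95% confidence interval calculated from the individual log titres and back-transformed. It describes day-20 serum IgG after one intranasal dose of 9.6 × 10^7 TCID50-equivalents, comparing 35 kGy on dry ice with 16 kGy on ice water. It does not imply twice the protection or twice the potency per dose.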